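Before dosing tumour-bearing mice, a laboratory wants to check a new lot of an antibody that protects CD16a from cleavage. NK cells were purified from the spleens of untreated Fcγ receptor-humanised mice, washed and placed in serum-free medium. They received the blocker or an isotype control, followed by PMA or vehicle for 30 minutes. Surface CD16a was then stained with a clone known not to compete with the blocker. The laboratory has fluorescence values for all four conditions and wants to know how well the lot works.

Begin with what sets the amount of receptor on a cell. If S is surface CD16a, p is its rate of supply, and i and k are the rate constants for internalisation and shedding, then

dS/dt = p − (i + k)S.

Over days, S approaches p/(i + k). A blocker reduces k, but S can still fall if supply drops or internalisation rises. This is the likely reason that NK cells and macrophages inside tumours can show lower CD16a under an effective combination of blocker and opsonising antibody. Receptor engagement and TGF-β are suspected, though unproven, causes. Blockade in treated animals is therefore judged on blood NK cells.

These cells, however, came from untreated animals and spent 30 minutes with PMA, without opsonised targets or tumour cytokines. PMA drives rapid cleavage, which dominates the change over so short a period. The equation reduces to dS/dt ≈ −kS, giving S/S₀ ≈ exp(−kt). Surface staining can be read in the ordinary way.

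1. Gate live NK singlets without using CD16, and subtract the fluorescence-minus-one background from each mean intensity.
2. Calculate the fraction retained without protection, R₀, as isotype with PMA divided by isotype with vehicle.
3. Confirm that R₀ is well below one, because protection can only be measured against a loss.
4. Calculate R₁ as blocker with PMA divided by blocker with vehicle. This denominator allows for any small effect of the blocker on staining.
5. Calculate the percentage of loss prevented as 100 × (R₁ − R₀)/(1 − R₀), and compare it across independent cell preparations.

A value near 100 means that nearly all the induced loss was prevented. A value near zero means that the lot failed to protect CD16a at this concentration. The four conditions already collected are enough to answer the question.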